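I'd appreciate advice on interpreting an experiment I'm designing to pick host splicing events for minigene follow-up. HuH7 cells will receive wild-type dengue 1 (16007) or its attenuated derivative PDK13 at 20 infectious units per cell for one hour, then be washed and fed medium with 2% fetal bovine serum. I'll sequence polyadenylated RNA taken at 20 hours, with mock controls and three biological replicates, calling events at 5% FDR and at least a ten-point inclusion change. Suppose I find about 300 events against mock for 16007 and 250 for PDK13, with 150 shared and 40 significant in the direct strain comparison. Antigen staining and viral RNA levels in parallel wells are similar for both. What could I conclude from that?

Splicing analysis estimates inclusion from the reads supporting alternative forms of a transcript, then tests whether that proportion differs between conditions. Each comparison has its own thresholds, so an event can pass for one strain and narrowly miss for the other even when their effects are almost identical. Only the direct comparison tests whether the strains differ.

At 20 infectious units per cell, most susceptible cells should be infected together, and 20 hours falls at around the first round of replication. If PDK13 lagged substantially, apparent strain differences could simply reflect an earlier stage of infection. Your parallel wells address this: similar antigen staining and viral RNA mean that you are comparing cells with similar infection and viral burden. A replication lag is therefore an unlikely explanation, and you don't need a time course to choose candidates.

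You could conclude that both viruses alter host splicing at 20 hours, with a substantial common response and a smaller set of strain differences. Of about 400 distinct events called against mock, 150 are shared, and those moving in the same direction are your best candidates for a general dengue 1 response. The 150 called only for 16007 and the 100 called only for PDK13 should not be labelled strain-specific from list membership, and 300 versus 250 is weak evidence that the wild type has a broader effect.

The 40 events from the direct comparison are your supported strain differences, with roughly two false calls expected at 5% FDR. Whether any contributes to attenuation is a question for later functional work.

For minigenes, draw on those 40 for strain-dependent regulation and on the shared set for the common response. Favour cassette exons with large inclusion changes, good junction coverage and consistent replicates, and confirm the endogenous change by RT-PCR before cloning.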